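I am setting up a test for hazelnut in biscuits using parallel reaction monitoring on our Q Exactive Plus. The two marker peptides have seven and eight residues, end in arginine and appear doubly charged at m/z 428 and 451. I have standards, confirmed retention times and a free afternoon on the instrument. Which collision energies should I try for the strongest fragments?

Most people bracket NCE 27, equivalent here to a direct collision energy of 21-22, but even several units lower usually overshoots. Such short peptides break easily and tend to perform best at 10-12. Enter direct energies, beginning at the instrument's floor of 10 and rising by 2 per injection until summed fragment area clearly decreases. You may never see a rise. In that case, keep 10 and record that the true optimum could be lower. Evidence for this range is limited, so measure each hazelnut marker separately.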